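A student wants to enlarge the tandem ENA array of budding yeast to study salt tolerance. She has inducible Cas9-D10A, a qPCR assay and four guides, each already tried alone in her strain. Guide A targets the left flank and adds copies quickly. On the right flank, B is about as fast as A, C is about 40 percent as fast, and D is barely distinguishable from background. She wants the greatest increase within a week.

**Question 1. Which guides should she combine first, and why?**

She should start with A and C. A partner with a third to half of the strong guide's rate is a reasonable first choice. Although A with B looks best on paper, two strong nicks can be less than additive or fail altogether. Frequent breaks at both ends may hinder productive repair, but that explanation is unproven. She should also try A with D, because a guide that does almost nothing alone can multiply its partner's effect.

**Question 2. How should she run the comparison?**

Her ranking is useful because it comes from expansion at the actual sites. A fluorescent recombination reporter can shortlist guides, whereas software scores are unreliable here. If she inserts a marker or moves a target, she must measure strength again. She should check for a replication origin within the repeat, which helps but is not essential for synergy.

In the final strain, she should compare each pair with its single guides and a no-guide control, including A with B as a check. She needs at least three cultures per condition, induced for about three days, with mean copy number measured by qPCR before and after. Generations equal the sum of log2(final density / initial density) across passages. Rate equals (final copies − initial copies) / generations.

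**Question 3. How should she choose what to keep?**

She should calculate synergy as the pair's rate divided by the summed solo rates, and test the interaction by two-way ANOVA with correction for multiple comparisons. However, the winner is the pair with the greatest absolute gain, since small denominators inflate ratios. If expansion stalls, she should try weakening one side. Her own comparison matters because the rule comes from few pairs and varies with context. Finally, she should confirm tandem repeats with long reads and select clones by growth on salt.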